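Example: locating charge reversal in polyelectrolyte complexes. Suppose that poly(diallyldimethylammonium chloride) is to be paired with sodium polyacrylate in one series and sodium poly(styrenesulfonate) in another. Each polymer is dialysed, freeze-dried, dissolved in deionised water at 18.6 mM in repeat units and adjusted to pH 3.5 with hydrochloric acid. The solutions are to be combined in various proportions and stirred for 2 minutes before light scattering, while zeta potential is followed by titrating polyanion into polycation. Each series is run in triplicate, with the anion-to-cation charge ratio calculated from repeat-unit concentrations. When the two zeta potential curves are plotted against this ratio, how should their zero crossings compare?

Let's follow the charges from bottle to particle, because our axis counts repeat units while zeta potential responds to actual charge. After dialysis and freeze-drying, retained water could make our weighed concentrations wrong, perhaps by roughly 10–20%. That could nudge either crossing, but not move it severalfold.

Now we add hydrochloric acid. The quaternary ammonium groups stay charged, and so do the sulfonates. Polyacrylate, with an apparent pKa of about 4.5 or higher, mostly becomes neutral poly(acrylic acid), leaving sodium chloride in solution. At pH 3.5, roughly a tenth or less of its units are charged, yet we still count them all.

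Next we mix. The polycation stabilises carboxylates, so binding drives further ionisation. Could that recover the missing charge? We have to ask where the protons go. At a nominal ratio of one, each polymer is at 9.3 mM, so full pairing would release about 8 mM of protons into unbuffered water. That would take us to around pH 2.1, where the carboxyl groups would be overwhelmingly protonated again. The process therefore limits itself: we gain some charge, the pH drifts down, probably to around 3 or somewhat below, and most units stay neutral. At that ratio, the polystyrenesulfonate complexes are near neutrality, while the polyacrylate ones are still clearly positive.

So the crossings should not coincide. We expect polystyrenesulfonate to cross near one, and polyacrylate well above one, probably at a severalfold excess, or not at all if the titration stops early. The exact position needs measuring, and the shift mainly reflects uncharged units on our axis. We should extend the polyacrylate range and record pH throughout, using the proton balance to estimate the real charge ratio. To compare fully charged polymers, we should run both series at about pH 9–10 with matched salt, where both should cross near one.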